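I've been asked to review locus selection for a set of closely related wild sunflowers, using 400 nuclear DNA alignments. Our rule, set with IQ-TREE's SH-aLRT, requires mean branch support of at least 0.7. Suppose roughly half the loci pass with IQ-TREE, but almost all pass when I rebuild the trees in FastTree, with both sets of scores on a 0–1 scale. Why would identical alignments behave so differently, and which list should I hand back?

This would resemble a gap known in closely related bacteria, where FastTree's nucleotide supports can run much higher and nearly disable an IQ-TREE cutoff. The cause is unsettled. FastTree's simpler model might overstate support, or the programs might treat identical sequences and near-zero branches differently.

My alignments would have gained no information. Before adopting FastTree for sunflowers, I'd need matching locus rankings and an adjusted cutoff verified on separate loci. I'll hand back the list from IQ-TREE, run with ModelFinder, `-fast` and SH-aLRT, and state the cutoff and fraction retained.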